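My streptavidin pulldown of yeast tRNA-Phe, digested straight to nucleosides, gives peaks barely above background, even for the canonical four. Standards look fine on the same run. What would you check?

My best bet is that little tRNA is being digested, especially if it is still on the beads. Good standards largely clear the instrument, so I would check these causes in order:

- The probe may be protecting the tRNA, since nuclease P1 works poorly on duplexes. Elute twice in 20 µL of water at 75 °C for three minutes, removing the supernatant while hot. Digest with about 1 U of P1 in 20 mM ammonium acetate, pH 5.3, for two hours at 37 °C. Then adjust to about pH 8 and add snake venom phosphodiesterase and alkaline phosphatase for two more.
- You may be capturing too little. tRNA-Phe is only a few percent of tRNA, so 10 µg of total RNA holds just tens of nanograms. Try 100 µg of bulk tRNA with 300 pmol of probe in 6× SSC, cooling slowly from 80 °C. Check bead capacity, because free probe competes for sites.
- Wash buffer may be carrying over. EDTA and SDS inhibit the enzymes, while salt suppresses ionisation. Finish with two cold washes in 100 mM ammonium acetate.

To tell these apart, heat-elute a fresh capture and run half on a denaturing gel with SYBR Gold, beside 10, 30 and 100 ng of tRNA. Digest the rest in two portions, spiking one with 100 ng of bulk tRNA, and digest the same spike alone.

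No band points to capture, and a northern of the unbound fraction and washes will locate the loss. A good band and restored signal implicate digestion on the beads. A spike that works only on its own means carryover. If it also fails alone, replace the enzymes, starting with the phosphatase, since leftover nucleotides are missed by nucleoside transitions.

If you digest on the beads, use just enough to bind the probe, since a surplus can lower the signal from a small digest. This may depend on the beads and enzymes, so compare half, once and twice that amount.

If capture stays poor, move the probe to another region, or use purchased yeast tRNA-Phe to optimise recovery. Also monitor deoxyadenosine, which tells you whether probe is reaching the digest.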